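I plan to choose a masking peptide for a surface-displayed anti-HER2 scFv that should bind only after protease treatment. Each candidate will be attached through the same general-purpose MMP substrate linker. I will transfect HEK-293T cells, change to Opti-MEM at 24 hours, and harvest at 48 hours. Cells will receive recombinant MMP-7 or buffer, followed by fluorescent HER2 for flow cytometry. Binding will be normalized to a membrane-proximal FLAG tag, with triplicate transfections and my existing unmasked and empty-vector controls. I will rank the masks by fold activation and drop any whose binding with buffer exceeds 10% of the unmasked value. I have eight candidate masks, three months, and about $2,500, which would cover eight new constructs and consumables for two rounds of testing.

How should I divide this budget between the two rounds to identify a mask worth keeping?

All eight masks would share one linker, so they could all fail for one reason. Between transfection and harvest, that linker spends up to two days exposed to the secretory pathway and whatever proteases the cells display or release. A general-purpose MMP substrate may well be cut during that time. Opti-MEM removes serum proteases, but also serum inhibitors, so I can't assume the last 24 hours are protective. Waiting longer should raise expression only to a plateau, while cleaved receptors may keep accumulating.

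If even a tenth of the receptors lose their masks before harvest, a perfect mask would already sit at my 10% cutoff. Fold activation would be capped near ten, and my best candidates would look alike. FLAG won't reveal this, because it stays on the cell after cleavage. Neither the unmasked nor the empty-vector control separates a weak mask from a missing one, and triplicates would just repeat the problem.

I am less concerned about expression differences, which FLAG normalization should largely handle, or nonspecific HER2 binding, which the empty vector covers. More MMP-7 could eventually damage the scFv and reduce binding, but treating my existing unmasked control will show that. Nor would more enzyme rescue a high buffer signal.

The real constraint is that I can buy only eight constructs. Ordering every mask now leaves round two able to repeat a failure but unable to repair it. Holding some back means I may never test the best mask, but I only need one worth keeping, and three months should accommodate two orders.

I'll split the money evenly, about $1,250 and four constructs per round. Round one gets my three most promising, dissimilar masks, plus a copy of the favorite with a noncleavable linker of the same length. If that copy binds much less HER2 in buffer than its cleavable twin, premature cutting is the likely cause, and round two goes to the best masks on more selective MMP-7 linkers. What would a matching pair tell me? That depends on how much they bind. If both stay low in buffer and MMP-7 activates only the cleavable copy, the linker is surviving, and round two can go to four untested masks. If both bind strongly, the favorite is a poor mask and I have learned nothing about the linker, because losing a useless mask changes nothing.

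To cover that case, I'll put a small tag ahead of each mask and blot the buffer samples. A shorter FLAG band lacking that tag would reveal cutting however well the mask works. Reports differ between labs on how much HEK-293T's own MMPs cut such linkers, so this needs checking in my cells, including for any replacement linker. If cutting persists, I'll trust only comparisons on a linker the cells leave alone, since an inhibitor might suppress only part of it. I'll keep the even split and apply my 10% cutoff only to constructs whose masks are still attached at harvest.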